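The point of heat-pulsing larvae that carry an inducible cyclin E gene is to make fly salivary gland nuclei begin replication in step. I read that the usual 37 °C gives a late, straggling start, whereas 35 °C gives a tight one. Uneven recovery from stalled transcription is probably responsible.

My other reading concerned folded DNA particles, which survive serum longer when some of their nucleotides contain sulfur. Raise the share too far and they fold badly and degrade, possibly from weakened pairing. What connects the two is that a moderate push delivers more than a hard one.

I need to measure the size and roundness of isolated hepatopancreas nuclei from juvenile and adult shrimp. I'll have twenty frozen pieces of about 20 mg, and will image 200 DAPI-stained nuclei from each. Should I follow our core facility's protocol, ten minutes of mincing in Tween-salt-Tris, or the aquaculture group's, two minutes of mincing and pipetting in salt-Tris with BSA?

My options differ mainly in severity, and the step being intensified can harm the very thing I want. In that position, thoroughness easily turns into loss. Detergent and time stand in for the extra heat and sulfur, and nuclear shape for synchrony and folding. The facility's method would probably give me distorted nuclei and an unrepresentative set of survivors, which I might report as biology.

My reading would suggest merely lowering the dose, but the specific knowledge about this tissue goes further. Its nuclei come free on thawing in buffer, and Tween can ruin them, probably because they are already uncovered. That comparison is only qualitative, but it concerns exactly my material. I'll take the second protocol: straight from dry ice into 1 mL of cold buffer, no detergent, one minute with spring scissors and one with pipettes, then 40 µm and 20 µm strainers before staining.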